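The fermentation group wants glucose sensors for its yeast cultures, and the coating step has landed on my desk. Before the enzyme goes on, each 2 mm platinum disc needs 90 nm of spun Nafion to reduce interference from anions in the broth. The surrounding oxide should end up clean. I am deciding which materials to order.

Most people would try liftoff with 1 µm resist, about ten times the film. But at 0.3% solids by volume, my 90 nm starts as 90 nm / 0.003, or 30 µm, of liquid. Such low walls could stay flooded until a connected membrane forms, which would pull at the discs during stripping.

I will order AZ 4620 and make wells 15–20 µm deep, helping each disc dry in isolation. Only one laboratory's experience supports that depth, so I will check a scrap piece for missing or linked coatings first.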